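Procedures that recover sequences from a mixture seldom recover them all equally, so something plentiful at the start can be missing at the end.

In bacteria with extreme GC content, genome assemblies built first from short reads can omit entire gene clusters, possibly through library bias or collapsed repeats. Coverage may be deep throughout most of the genome, yet the organism appears to lack genes that it carries.

Transfer RNA genes disappear from draft genomes too. Many sit in repeats longer than a read, which break the assembly and drop out whole. More of the same sequencing doesn't restore them. In both cases, a failure of recovery passes for biology.

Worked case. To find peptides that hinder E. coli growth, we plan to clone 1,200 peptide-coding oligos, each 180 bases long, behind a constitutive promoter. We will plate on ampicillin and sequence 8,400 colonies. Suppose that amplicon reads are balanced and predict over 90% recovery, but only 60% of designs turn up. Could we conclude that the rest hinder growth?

This inference treats absence after processing as a property of the thing sought. But the processing has losses of its own, and deeper sampling only revisits its survivors. Here the designs correspond to genes and the colonies to the assembly. Hundreds of harmless peptides could be labelled inhibitory. Unlike repeat losses, these dropouts cannot reliably be listed from sequence.

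The conclusion would not follow. Cloning can severely skew a balanced, equal-length pool, for reasons still unresolved. Sparse evidence suggests that amplicon predictions can run 10 to 45 percentage points high, which covers this shortfall. Sequence plasmids from scraped plates holding far more than 8,400 colonies, with minimal amplification, and calculate expected recovery from those frequencies. More picking will barely reach the depleted designs. Remake them as a smaller pool behind a tightly controlled inducible promoter, and test growth separately with expression switched on and off.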